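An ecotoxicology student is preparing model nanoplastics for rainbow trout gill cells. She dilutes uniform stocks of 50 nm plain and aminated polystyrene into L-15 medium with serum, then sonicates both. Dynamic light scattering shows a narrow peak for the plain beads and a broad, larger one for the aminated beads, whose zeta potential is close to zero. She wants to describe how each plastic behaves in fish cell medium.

**1. Can she conclude that the medium clumped the aminated beads?**

She cannot yet. Sonication can aggregate them in serum while sparing plain beads, and near-neutral beads can initially stay single.

**2. What should she do next?**

She should halve a fresh dilution, vortex one part, sonicate the other, and immediately size both alongside blank medium. Evidence from other conditions is limited and may not transfer to L-15.

**3. How should she act on the outcome?**

If only sonication broadens the peak, she should use freshly vortexed beads. If both parts aggregate, she should investigate medium, concentration and stock.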